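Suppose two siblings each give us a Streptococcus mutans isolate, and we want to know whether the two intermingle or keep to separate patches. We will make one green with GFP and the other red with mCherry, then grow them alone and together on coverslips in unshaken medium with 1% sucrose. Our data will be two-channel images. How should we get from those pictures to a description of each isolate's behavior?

A picture of a labeled biofilm shows the isolate plus whatever labeling did to it. In static sucrose culture, the very same clinical isolate can spread as a sheet with a GFP construct and gather into clumps with an mCherry construct. So red islands need not tell us anything about that child's bacteria. You may want to blame the red protein, but that remains unproven. The vector, resistance marker, antibiotic or a mutation might be responsible.

We therefore let the unlabeled parents judge. Grow each beside its labeled descendant, without antibiotic, in three independent cultures. Add a labeled culture with antibiotic if the experiment calls for selection. Make sure the labeled cells still glow, then photograph five or more sites per sample with a stain common to both. Where a strain consistently departs from its parent, try the other color and look again.

Now mix passing strains 1:1, keeping the total inoculum unchanged, and compare each with itself grown alone. Passing alone doesn't guarantee neutrality in company, so if all four versions pass, repeat the mixture with the colors exchanged.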